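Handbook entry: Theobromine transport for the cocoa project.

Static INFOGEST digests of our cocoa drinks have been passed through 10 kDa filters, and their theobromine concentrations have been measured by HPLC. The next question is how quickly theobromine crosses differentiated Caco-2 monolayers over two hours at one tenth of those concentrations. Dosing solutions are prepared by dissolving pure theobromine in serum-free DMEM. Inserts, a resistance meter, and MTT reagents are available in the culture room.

Run the standard transport assay without extra filtration.

1. Dose as planned, because these solutions contain no digest. Actual 10 kDa digest filtrates can loosen monolayers despite normal MTT, which calls for 3 kDa filtration. Findings differ between labs, so check that yourself if you ever apply digests.
2. Measure resistance before and after exposure, alongside medium-only wells, because handling can disturb any monolayer.
3. Sample the lower chamber over two hours to obtain the transport rate, then divide by membrane area and starting concentration to calculate apparent permeability.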